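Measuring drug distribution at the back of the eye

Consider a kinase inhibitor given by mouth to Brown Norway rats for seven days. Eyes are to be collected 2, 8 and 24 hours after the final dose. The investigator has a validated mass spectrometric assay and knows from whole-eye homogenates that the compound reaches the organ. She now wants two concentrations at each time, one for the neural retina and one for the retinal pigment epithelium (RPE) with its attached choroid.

Fresh or thawed retina tends to come away with pigment attached, and melanin can hold large amounts of drug. For a contaminating mass fraction f and an RPE-choroid/retina concentration ratio R, measured/true = 1 + f(R − 1). At R = 100, just 1% contamination doubles the answer. Brief fixation firms the layers so that they part more cleanly.

1. Select the extraction solvent in advance. Incubate 1 µM drug with 1 mg/mL melanin for two hours, centrifuge, and measure recovery from the pellet. For strong binders, try 4:1 ethanol:water containing 100 mM ammonium hydroxide.
2. Immediately after euthanasia, with the eye in place, withdraw about 10 µL of aqueous through the cornea using a 30G syringe. Puncture 2 mm behind the limbus with a 20G needle and collect about 6 µL of vitreous through a pulled, broken-tipped capillary. Freeze both.
3. Enucleate, trim, and immerse in 2 mL of 10% neutral buffered formalin for **90 minutes at room temperature**. Timing matters, since underfixed tissue is soft and overfixed tissue is brittle.
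4. Blot, cut around the limbus, and remove the cornea, iris-ciliary body and lens.
5. Quarter the cup and clear the remaining vitreous. Release the retina at the optic nerve and ora serrata, lift it away, and pick off pigment. Discard badly contaminated pieces.
6. Peel the RPE-choroid from the sclera, avoiding ciliary remnants. Weigh and extract each tissue.
7. Verify separation by histology, as melanin absorbance is too insensitive.

Formalin removes less drug than one might fear. Expect roughly full recovery in pigmented eyes, although albino cornea and posterior tissue may read a third to a half low. The evidence is limited, so check each drug and strain. Fix one eye, dissect its fellow fresh, and calculate 100 × fixed/fresh concentration for retina, RPE-choroid and sclera combined. Left-right differences in the unfixed fluids indicate the noise. Good pooled recovery cannot exclude retinal loss or redistribution, and topical dosing and formaldehyde-reactive drugs require separate validation.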